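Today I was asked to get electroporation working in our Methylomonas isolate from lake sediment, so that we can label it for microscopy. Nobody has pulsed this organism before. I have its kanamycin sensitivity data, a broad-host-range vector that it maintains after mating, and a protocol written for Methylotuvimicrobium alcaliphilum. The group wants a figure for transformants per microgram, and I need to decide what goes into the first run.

The usual move would be to take one unmethylated preparation and scan voltages, but if the cells destroy that DNA, every setting will look equally bad. For M. alcaliphilum, the right source is Dam⁺ Dcm⁺ E. coli, since plasmid missing Dcm methylation, or both marks, can fail completely. That rule has slim support and does not necessarily carry over. Its relative M. buryatense can reject even Dam⁺ Dcm⁺ DNA while accepting plasmid reisolated from its own cells.

So my first variable is the DNA source. I will prepare the vector from TOP10 for both marks, BL21 for Dam only and JM110 for neither, and recover some from our mated isolate if possible. Equal masses will go into one batch of cells at one setting, beside a no-DNA control.

I will do this about three times, divide colonies by the product of micrograms used and fraction plated, and verify colonies by PCR. These hosts differ in other genes, so the winner will not prove a mechanism. It will tell me which DNA to use when tuning the pulse.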